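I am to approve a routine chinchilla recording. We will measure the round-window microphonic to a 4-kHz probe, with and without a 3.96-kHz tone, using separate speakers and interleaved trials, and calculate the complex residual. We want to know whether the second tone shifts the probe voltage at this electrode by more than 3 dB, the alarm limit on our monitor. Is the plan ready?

One voltage will stand for many generators, and generators that oppose each other leave a deceptively small sum. That applies here: closely spaced tones isolate currents at the probe's traveling-wave peak, which largely cancel, leaving a residual around 18 dB down. Someone assessing local hair cells might prefer a suppressor an octave higher, giving about 8 dB down from that suppressor's place.

But cancellation misleads only when the sum is used to judge its parts. Our question concerns the net voltage itself. Whatever cancels in my recording also cancels for the monitor, so a small shift would be the correct answer. I'll approve the tones as written, and compare the two probe amplitudes against the 3-dB limit.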